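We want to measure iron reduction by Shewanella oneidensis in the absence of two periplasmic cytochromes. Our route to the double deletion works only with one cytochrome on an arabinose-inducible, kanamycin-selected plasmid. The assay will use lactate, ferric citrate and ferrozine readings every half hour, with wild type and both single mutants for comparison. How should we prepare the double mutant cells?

Start with the fact that your route leaves behind a spare copy of something you want gone. It is natural to regard such a copy as life support and merely turn it down. Yet trouble isolating a strain is weak evidence about what it needs once isolated, and an uninduced promoter is rarely silent.

A little cytochrome could carry appreciable electron flow. You would overestimate the rate without the pair, and might go looking for a third pathway that isn't there. Selection and plasmid burden could distort the rate in either direction.

Your mutant may be viable on its own, so attempt curing first. Bank the current strain and grow several lines in LB without kanamycin or arabinose, transferring 1:1,000 each day. Plate at every transfer, replica plate with and without kanamycin, and save the earliest sensitive colonies. Check both deletions and plasmid loss by PCR, including primers within the supplied gene.

Next, sequence the parent, the banked strain and the cured clones. Follow up any stray mutation by supplying the intact gene and measuring growth, and by disrupting it in the parent and measuring iron reduction. Assay the confirmed null and plasmid-free controls without antibiotic or inducer. If the mutant clings to a plasmid that wild type sheds, use depletion instead and measure the cytochrome that remains.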